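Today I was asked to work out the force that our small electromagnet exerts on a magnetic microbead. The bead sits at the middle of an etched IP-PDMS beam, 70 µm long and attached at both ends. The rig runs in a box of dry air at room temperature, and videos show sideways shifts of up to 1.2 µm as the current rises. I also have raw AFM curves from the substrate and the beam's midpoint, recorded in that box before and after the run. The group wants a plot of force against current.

My first question is whether the AFM saw the beam in its working condition. Slender IP-PDMS beams can become about six times less stiff on immersion, which matters when a dry calibration is used for work in liquid. Here both the calibration and the magnet run took place in the same dry air. The air stiffness is the right one, and I'll use it as measured.

1. I'll confirm from the AFM log that the chip was mounted at 90°, with the probe pushing across the thin width, along the direction of the magnetic pull.
2. I'll look up the tipless cantilever's calibrated stiffness, k_c, and its tilt, θ. I want k_c within threefold of the beam's stiffness so that both bend appreciably.
3. I'll fit the slow contact curves and divide the substrate slope by the midpoint slope to obtain S. The beam stiffness is then k = k_c/[(S − 1)cos²θ].
4. I'll compare the curves from before and after the run for drift, and see whether they stay straight out to 1.2 µm of beam deflection. If they curve, I'll convert using the curve itself. If they stop short, I'll flag the larger forces as assuming linearity.
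5. I'll measure each displacement, δ, from the resting position in the videos and calculate F = kδ. The bead is central and small relative to the span, so a midspan point load will do.
6. I'll make sure that nothing else touches the beam and that it returns to rest when the field is removed.

I won't be alarmed if 192EI/L³ gives a far smaller stiffness. That formula omits any tension left by fabrication, and it gives me no reason to alter a direct measurement. The plot will show kδ against current, with a caption stating that calibration and measurement were both made in dry air.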